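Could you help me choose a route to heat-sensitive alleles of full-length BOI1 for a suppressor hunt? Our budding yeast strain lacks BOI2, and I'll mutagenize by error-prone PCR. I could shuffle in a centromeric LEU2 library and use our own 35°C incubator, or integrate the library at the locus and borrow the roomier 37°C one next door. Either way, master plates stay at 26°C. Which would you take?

Most people would first worry about the paralog masking your mutations, but you have deleted BOI2.

I'd look harder at the idea that a warmer incubator makes a stricter test. That holds only if damage is all that increases with heat. Cells also adjust to their conditions, and an adjustment can prop up a faulty protein, so the harsher treatment sometimes gives the healthier culture.

For you, the faulty part is likely to be Boi1's lipid-binding PH domain, and the prop may be PI(4,5)P2, a membrane lipid that rises at 37°C. That explanation is unproven, but the behaviour is established: several full-length boi1 mutants fail at 35°C and grow quite well at 37°C. Next door, they would pass for wild type and you would discard them.

Take the first route. It also has an advantage you couldn't have reasoned out, which is that these alleles are recoverable on a centromeric plasmid, whereas integration has been unproductive, perhaps because plasmids express slightly more protein.

Delete chromosomal BOI1 under cover of a wild-type URA3 plasmid, introduce the library, and remove the cover on 5-FOA at 26°C. Replica plate at 26°C, 35°C and 37°C, measure the shelf temperatures, and let the 35°C plate decide after two days. Allow thousands of colonies per hit. Retest by serial dilution, then select suppressors at a verified 35°C beside an empty-vector control, since upward drift could imitate suppression.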